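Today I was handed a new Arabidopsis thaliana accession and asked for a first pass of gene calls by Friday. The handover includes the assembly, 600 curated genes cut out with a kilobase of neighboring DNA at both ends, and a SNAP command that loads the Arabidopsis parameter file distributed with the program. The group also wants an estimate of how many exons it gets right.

I should run the supplied command across the assembly and score exact exon matches within the curated coding spans. Those kilobase ends would need attention if I were training SNAP on these records, since flank length affects the learned intergenic model and can shift accuracy considerably. However, this command loads parameters already trained for the species. My curated genes serve only as a reference, so recutting them cannot change the model. I will go ahead and report correct exons as fractions of both reference and predicted exons.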